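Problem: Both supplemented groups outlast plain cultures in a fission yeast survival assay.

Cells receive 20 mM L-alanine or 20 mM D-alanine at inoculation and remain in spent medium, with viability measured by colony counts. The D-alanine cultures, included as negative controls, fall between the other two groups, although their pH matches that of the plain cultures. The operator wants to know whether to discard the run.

The telling detail is that the control was used at a single, high concentration. A D-isomer can have activity of its own. In budding yeast, D-serine gives no apparent benefit at 5 mM but an intermediate one at 10–30 mM, even though it cannot replace L-serine and, at 10 mM, leaves pH alone. That knowledge is limited to one strain and medium, so the behavior of alanine in fission yeast must be measured.

Keep the run and extend it:

1. Test both isomers at 5, 10, 20 and 30 mM beside plain cultures and osmolarity-matched controls.
2. Estimate mean lifespans with confidence intervals. At each dose, subtract plain from L for the whole benefit, plain from D for the control's activity, and D from L for the stereospecific advantage.
3. If there is a dose where only L works, test pathway mutants there first, each against its own unsupplemented baseline. Then move upward, since high doses can conceal a gene's contribution.

Neither normal pH nor failure to support growth justifies treating the D cultures as untreated.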